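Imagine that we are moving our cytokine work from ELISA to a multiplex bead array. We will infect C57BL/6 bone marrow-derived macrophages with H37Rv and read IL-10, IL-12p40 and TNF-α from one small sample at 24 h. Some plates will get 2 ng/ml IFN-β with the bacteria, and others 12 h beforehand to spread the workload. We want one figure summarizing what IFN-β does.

The cytokines in those samples depend on when the interferon arrived, whichever instrument reads them. Give it with the bacteria, and IL-12p40 falls to about a third of control. Give it 8 or 12 hours ahead, and IL-12p40 climbs above control. TNF-α turns around too, though its climb is smaller. Pool our plates and we would be averaging opposite effects, while IL-10 rose reassuringly in all of them.

So we lay out separate wells for leads of 12, 8 and 0 hours, each with a vehicle partner. We treat the medium alike, infect everything together, and compare partners 24 hours later.

Why does the direction change? We know that suppression after simultaneous addition works mainly through IL-10. The rise after pretreatment is less well understood. Perhaps early interferon primes the cells to respond harder to bacteria, or perhaps it dulls their response to IL-10. Our array won't decide between those ideas, and neither would alter the layout. We will give each schedule its own prediction and its own panel.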